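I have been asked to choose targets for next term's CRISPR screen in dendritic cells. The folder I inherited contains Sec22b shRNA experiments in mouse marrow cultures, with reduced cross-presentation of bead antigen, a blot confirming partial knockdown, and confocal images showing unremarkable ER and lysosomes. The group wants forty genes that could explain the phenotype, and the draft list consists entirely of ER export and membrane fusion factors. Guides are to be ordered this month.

This list assumes that the phenotype comes from failed ER delivery, and these images cannot tell me that. Sec22b shRNA can remove nearly all IRAP/syntaxin 6 storage endosomes while sparing the markers in the folder. Without IRAP, phagosomes mature early and cross-presentation suffers even when ER proteins arrive. I could spend the whole screen on the wrong pathway.

Before ordering, I'll stain for both proteins alongside Sec22b, keeping LAMP1 as my stable control. I need at least ten unsaturated planes per stack, with settings shared between knockdown and non-targeting cells. Patchy silencing gives me a free dose series, so I'll graph each cell's marker means against its Sec22b.

If neither drops, the draft is reasonable. If both drop, I'll give a 20-minute ovalbumin bead pulse, chase for zero or 40 minutes, and run isolated phagosomes through the cytometer. Early LAMP1 and Rab7 with faster ovalbumin loss would justify adding storage endosome genes. Phagosomal calnexin will report ER delivery separately.

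That still wouldn't prove causation. The endosome effect comes from one possibly off-target hairpin, so I also want resistant Sec22b to restore endosomes and presentation.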